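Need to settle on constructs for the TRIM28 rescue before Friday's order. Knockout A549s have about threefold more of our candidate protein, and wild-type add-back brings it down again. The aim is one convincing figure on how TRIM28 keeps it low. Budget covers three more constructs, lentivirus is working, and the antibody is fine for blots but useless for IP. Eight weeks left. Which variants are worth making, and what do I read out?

I would make an HP1-binding mutant, a KRAB-binding mutant and a RING mutant. My best bet is transcriptional repression, TRIM28's best-established job, so run RT-qPCR on parental, knockout and rescued cells before Friday. A roughly threefold mRNA change would support this set:

- The HP1-box mutant V488E tests whether repression requires HP1 recruitment.
- A coiled-coil mutant defective in KRAB binding tests recruitment by KRAB zinc-finger proteins. Take the substitutions from the published structural work, since deleting the region also disrupts dimerization.
- The RING mutant C65A/C68A tests whether the RING is needed. It disrupts the fold and can also impair repression, so failure to rescue does not prove degradation.

If mRNA is unchanged, replace the KRAB mutant with the PHD mutant C651F to test the SUMO ligase domain, and prioritize protein turnover.

If mRNA explains only part of the change and your candidate is cytoplasmic, replace the RING mutant with wild type carrying an N-terminal nuclear export signal, moving the intact ligase away from DNA. If it still lowers the protein but no longer the mRNA, degradation probably contributes. This may not work for TRIM28, since export would also remove any nuclear degradation. Confirm export by imaging and fractionation, and degradation with the chase below.

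Use the same backbone, tag and guide resistance as your working rescue. Transduce at an MOI of about 0.3, select pools, and check that expression is comparable and near endogenous levels.

For the figure, compare parental cells with knockouts carrying empty vector, wild type or each variant, in three independent experiments:

- Measure candidate protein and mRNA from the same samples, including intronic primers and a no-RT control to assess nascent transcription.
- If RNA changes, do ChIP-qPCR for TRIM28 and H3K9me3 at the locus, using public ChIP-seq peaks to place primers and a ZNF gene's 3′ end as a positive control. Binding lost with the KRAB mutant supports direct recruitment, while no wild-type binding suggests an indirect effect.
- If RNA is flat, run a cycloheximide chase over 0 to 8 hours and test rescue with MG132. A denaturing His-ubiquitin pulldown then needs your antibody only for blotting.

Allow three weeks for constructs and pools, three for experiments and two for repeats. Optimize the ChIP or chase on your existing lines while you wait.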